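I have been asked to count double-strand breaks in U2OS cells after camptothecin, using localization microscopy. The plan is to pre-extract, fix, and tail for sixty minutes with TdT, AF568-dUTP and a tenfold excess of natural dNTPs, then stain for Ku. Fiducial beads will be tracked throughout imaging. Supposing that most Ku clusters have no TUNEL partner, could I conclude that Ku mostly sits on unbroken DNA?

Stage drift could pull the channels apart, but the beads let me correct that.

I am less comfortable with putting two ingredients through one catalyst and seeing only one of them. When things depend on the same limited capacity, adding more of one squeezes out the other. Yeast engineers meet this when several enzymes anchored on fat droplets give less product than the best one anchored alone, probably because the surface runs short.

My limited capacity is the additions TdT can make in an hour. It appears to add natural nucleotides much faster than the bulky dye, and I would be giving them the advantage in numbers too. Some breaks would probably acquire entirely dark tails. Their Ku would look unaccompanied, and I would mistake failed labelling for intact DNA. I can't say how often.

So I won't use apoptosis-style conditions, which lose signals when ends are counted singly. Each coverslip gets 100 µL containing TdT, 50 µM AF568-dUTP and 10 µM total dNTPs, for 12 hours at 37 °C in a dark, humid chamber. I'll vary time and dNTPs on identically damaged cells, looking for counts that level off while the no-TdT control stays low. Even then, absolute efficiency is unknown, so I'll describe lone Ku clusters only as lacking detectable ends.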